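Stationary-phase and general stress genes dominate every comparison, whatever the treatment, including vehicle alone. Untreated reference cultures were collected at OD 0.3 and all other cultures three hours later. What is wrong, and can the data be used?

Treatment is almost certainly confounded with growth phase. Your reference was growing exponentially, while everything else had three more hours to approach stationary phase. Vehicle toxicity is less likely, and harvest ODs or growth curves with and without vehicle should distinguish the two.

- Drop the early reference and compare each treatment with the time-matched vehicle, provided it was replicated.
- If the signature persists, check whether treatments changed the final OD, since growth inhibition also shifts these genes.
- Report the results as late-culture responses, which may miss effects seen during exponential growth.

If you need to repeat, split one culture per biological replicate at OD 0.3 into untreated, vehicle and treated flasks. Harvest them together into RNA stabilizer after 15 to 30 minutes, recording each OD.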